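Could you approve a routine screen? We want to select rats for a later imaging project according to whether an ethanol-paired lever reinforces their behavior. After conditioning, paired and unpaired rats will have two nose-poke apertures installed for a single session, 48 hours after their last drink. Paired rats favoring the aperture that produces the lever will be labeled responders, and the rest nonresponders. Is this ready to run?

Intoxication would be most people's worry, but the ethanol will have cleared by 48 hours. What concerns me is assigning a permanent label from performance at the very start of learning. Such a screen tends to confuse individuals that are slow to express a trait with those that lack it. Your nonresponders could include rats that would work for the lever two days later, blurring the imaging comparison.

An initial nose-poke test can miss reinforcement by an ethanol cue. Preference may be visible only in some subsequent sessions, and only in sign-trackers, those that engage the lever during conditioning. Laboratories differ here: the lag comes from one group's ethanol work, whereas others commonly get food-cue effects in one session. Find out which pattern your setup gives before sorting animals.

Expand the screen to about four daily sessions without reward. A short habituation cannot replace them, since the first test can still be negative afterwards, and exploration has never been proved responsible. Record sign-tracking status first, and fix your selection rule in advance. Have that rule use active-minus-inactive pokes across the series, relative to unpaired rats, because the last day alone could miss a preference that has already faded.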